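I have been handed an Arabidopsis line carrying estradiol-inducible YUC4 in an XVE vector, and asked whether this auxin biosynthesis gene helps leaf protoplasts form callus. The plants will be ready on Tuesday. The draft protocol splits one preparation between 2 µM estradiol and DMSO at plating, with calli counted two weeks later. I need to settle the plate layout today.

I should plate wild type beside this line and compare the two under every treatment, including no estradiol. XVE can leak, and a little extra auxin may be enough to promote callus. My DMSO wells would then already contain the benefit, making induction look useless or harmful.

Each genotype gets one untreated well, plus vehicle, 0.1, 1 and 5 µM estradiol, all in 0.1% DMSO, at each of two times. I'll use plating and just before the first divisions, probably day 4, since later induction can work better. That makes 18 wells, at equal density with our usual hormones.

On day 14 I'll divide calli by protoplasts plated. With three independent isolations as blocks, I'll test transgenic against wild type within each treatment, correcting for multiple tests. Comparisons within the line will then locate the best dose and day.

RT-qPCR will show whether uninduced expression exceeds wild type, and a second line will check for insertion effects. These doses and days rest on thin evidence, so I may need to adjust them.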